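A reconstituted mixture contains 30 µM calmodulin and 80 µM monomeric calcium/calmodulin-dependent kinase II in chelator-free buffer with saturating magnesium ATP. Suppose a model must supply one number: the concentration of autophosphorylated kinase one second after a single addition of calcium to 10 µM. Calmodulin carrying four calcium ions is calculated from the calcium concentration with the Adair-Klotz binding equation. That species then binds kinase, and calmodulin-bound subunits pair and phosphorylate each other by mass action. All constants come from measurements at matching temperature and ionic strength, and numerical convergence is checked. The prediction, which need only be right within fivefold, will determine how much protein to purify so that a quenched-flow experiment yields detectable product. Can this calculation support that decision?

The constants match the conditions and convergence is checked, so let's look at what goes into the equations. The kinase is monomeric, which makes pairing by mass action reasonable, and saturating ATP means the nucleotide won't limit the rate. The doubtful part is whether calmodulin ever gets as full as the Adair-Klotz equation says. It assumes equilibrium with a known free calcium concentration, but we add 10 µM once to 120 µM of sites. Even perfect packing gives just 2.5 µM of the four-calcium species. Entering 10 µM as free calcium, with excess kinase pulling that species into complexes, could give nearly 30 µM. Pairing is second order, so that could inflate the initial rate a hundredfold.

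Timing matters as well. The N-terminal lobe binds and releases calcium quickly, while the C-terminal lobe fills slowly and holds on. Free calcium will be falling as they compete, so the two should seldom be full together.

Leaving out partly loaded calmodulin errs the other way, since it can bind kinase and finish loading there. I couldn't get the balance from these sums. It took experiments with detailed simulations to find that this omission costs severalfold, while the shortcut overall tends to run around a hundredfold high, a figure not validated at the bench.

So we can't use this number, or we'd probably purify far too little. I'd size the preparation from calcium-conserving kinetics with separate lobes and partly loaded kinase complexes. Comparing the two one-second yields will show the gap.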